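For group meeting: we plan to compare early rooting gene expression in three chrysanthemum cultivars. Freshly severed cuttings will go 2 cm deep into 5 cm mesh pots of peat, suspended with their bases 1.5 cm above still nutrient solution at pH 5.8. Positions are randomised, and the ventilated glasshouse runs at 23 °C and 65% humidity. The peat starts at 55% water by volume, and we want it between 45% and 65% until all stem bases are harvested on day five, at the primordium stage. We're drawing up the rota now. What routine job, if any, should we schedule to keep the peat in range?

We can start with how much water we have to spare. A tapered 5 cm pot holds roughly 70 mL of peat, so at 55% it contains about 38 mL of water and reaches our lower limit after losing just 7 mL. Over five days, that allows about 1.4 mL a day.

Will the reservoir replace what leaves? The pots hang 1.5 cm above it, so there is no contact for wicking, and still solution throws up no spray. Roots will not bridge the gap, because we harvest while they are only primordia. Humid air over the solution will slow drying from below, but moist peat is already close to equilibrium with saturated air and will gain essentially nothing from the vapour.

Meanwhile, the tops face ventilated air at 23 °C and 65% humidity, a vapour pressure deficit of about 1 kPa. Evaporation of one or two millimetres a day from nearly 20 square centimetres removes 2 to 4 mL. Unrooted cuttings partly close their stomata, but each could still draw another millilitre or two, and any exposed mesh adds to that. At perhaps 3 to 6 mL daily, we would cross 45% on the second or third day. Cultivars with more leaf would dry their peat sooner, so drought responses could masquerade as differences in rooting genes. We could also overcorrect, since only 7 mL separates our starting point from the ceiling, and a free soaking or standing the pots in solution could exceed it.

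We will put a daily morning top-up by weight on the rota, starting at planting, gently adding water to bring each pot to about 3 g above its initial planted weight, or just under 60%. That leaves around 10 mL in hand. We are confident that watering is needed but less sure of the rate, so we will reweigh a few pots late on the first afternoon and add a second daily round if they have already lost over 7 g.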